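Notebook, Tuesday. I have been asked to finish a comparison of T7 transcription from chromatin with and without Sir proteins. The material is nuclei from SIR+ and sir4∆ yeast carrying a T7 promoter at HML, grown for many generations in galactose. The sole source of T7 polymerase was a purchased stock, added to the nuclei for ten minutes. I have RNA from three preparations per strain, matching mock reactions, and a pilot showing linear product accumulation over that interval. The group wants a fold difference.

My default is to divide one endpoint by the other, which can mislead if the cells have spent generations making T7 polymerase. Given that much exposure, silent chromatin lets transcription through and looks far less protective than it was at the outset. With a galactose-driven polymerase gene, I would restart in raffinose and collect samples soon after induction.

Where did this enzyme come from, though? It came out of a tube, after the nuclei were isolated. The chromatin met it for ten minutes, regardless of how long the cultures spent in galactose. There was no opportunity for escape during growth, and the reaction was in its linear range. The endpoint comparison stands.

I will reverse transcribe with random primers, since I cannot count on these products having poly(A) tails. Next I will normalize the reporter to nuclear input, subtract each matching mock reaction, and divide sir4∆ by SIR+. After checking that SIR+ is measurable above background, I will report the ratio and its spread as protection in isolated nuclei.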